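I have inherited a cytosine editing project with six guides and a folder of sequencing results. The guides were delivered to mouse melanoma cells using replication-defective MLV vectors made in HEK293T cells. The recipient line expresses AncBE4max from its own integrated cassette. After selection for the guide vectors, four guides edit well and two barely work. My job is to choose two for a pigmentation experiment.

First I need to establish where the editor is made. If it arrived fused to Gag, native viral Gag codons could limit its production, and I would test a humanized version before judging activity. Here the recipient cells make it themselves. The vectors supply only guide cassettes, so recoding Gag would add no editor.

I can rank the guides normally. I will calculate the fraction of reads carrying each intended edit, subtract untreated background, and check replicate agreement, indels and bystander changes. Then I will take the two strongest clean performers forward.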